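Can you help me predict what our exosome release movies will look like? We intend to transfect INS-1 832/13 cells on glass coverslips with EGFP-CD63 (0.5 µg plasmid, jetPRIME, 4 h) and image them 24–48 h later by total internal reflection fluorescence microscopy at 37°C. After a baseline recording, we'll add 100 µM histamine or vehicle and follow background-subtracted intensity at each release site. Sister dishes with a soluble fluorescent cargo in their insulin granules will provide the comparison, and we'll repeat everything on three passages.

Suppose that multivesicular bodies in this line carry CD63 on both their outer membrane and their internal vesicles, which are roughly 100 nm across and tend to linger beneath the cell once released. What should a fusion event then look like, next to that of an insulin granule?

I start with where the label goes. CD63 on the outer membrane can diffuse into the plasma membrane after fusion, whereas CD63 on internal vesicles leaves with them. At roughly 100 nm across, those vesicles remain within the evanescent field while they linger beneath the cell.

Could overexpressed, tagged CD63 alter their size or shape? It could, but even a shift of tens of nanometres would leave them as diffraction-limited objects near the glass. It would have to largely prevent their labelling or retention to change the pattern, which seems unlikely.

I also wouldn't count on a dramatic pH flash. An N-terminal EGFP faces the cytosol or the interior of the internal vesicles, so the body may well be visible before fusion. Movement of label towards the glass should still brighten it.

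I therefore expect a spot that brightens, loses part of its signal over seconds as outer-membrane CD63 spreads sideways, and leaves a persistent punctum or small cluster. The trace should show a rise, a partial fall and a plateau or slow tail, lasting roughly tens of seconds to minutes. An insulin granule's soluble cargo should instead brighten briefly and disperse to background, typically within about a second or a few, leaving little behind.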